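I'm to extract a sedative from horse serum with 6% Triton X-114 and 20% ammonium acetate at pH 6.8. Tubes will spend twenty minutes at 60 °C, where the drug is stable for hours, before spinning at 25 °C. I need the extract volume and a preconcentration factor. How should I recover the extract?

Heat damage is the obvious worry, but twenty minutes is well within the drug's stability.

I'm less comfortable treating everything I recover as one substance. An indiscriminate measure runs high whenever a second source feeds it. Sirt4 assays do this when all cofactor breakdown is read as peptide conversion, though some yields no product. My second source would be aqueous liquid, which would inflate the volume and make the preconcentration look worse than the method can deliver.

In plasma, 20–30% ammonium acetate can leave the surfactant between two aqueous layers, with the lower one staying put on decanting. Serum may do likewise, so I'll spin a pilot and find the viscous phase. If it's in the middle, I'll decant the top, put a microsyringe down to the bottom and slowly remove the lower layer. Measuring and diluting with ethanol come after that.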